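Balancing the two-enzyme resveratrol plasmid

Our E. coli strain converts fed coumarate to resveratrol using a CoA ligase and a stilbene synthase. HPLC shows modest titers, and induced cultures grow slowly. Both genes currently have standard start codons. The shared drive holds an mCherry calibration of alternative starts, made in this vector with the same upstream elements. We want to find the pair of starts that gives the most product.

The calibration used mCherry's coding sequence, which neither enzyme shares. Matching upstream elements does not prevent severalfold changes or reversed rankings, even among canonical starts. Find the pair on the pathway itself.

1. Examine the beginning of both genes for extra in-frame starts, which could mask a substitution.
2. Amplify each gene with N at every start position and combine them by Golden Gate. Exclude nothing on the basis of mCherry, because its silent codons may work here.
3. Confirm even base representation by sequencing, since the sampling estimate assumes it.
4. Calculate the colony number as ln(0.05)/ln(1 − f) for a 95% chance of a hit. If the useful fraction f of the 4,096 pairs is 1%, pick about 300.
5. Prescreen extracts by UV absorbance or fluorescence, validated against HPLC, because many clones may be inactive.
6. Compare product, intermediate and biomass with the parent. Accumulating intermediate suggests that the synthase is limiting.
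7. Sequence and reconstruct the leaders, including those without canonical starts, and assay them again to confirm that the codons explain the gain.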